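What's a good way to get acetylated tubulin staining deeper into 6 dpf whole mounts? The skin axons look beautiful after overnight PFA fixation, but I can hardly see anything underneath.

Your best bet is stronger permeabilization, since by 6 dpf the skin is a serious antibody barrier, especially after overnight PFA. I'd combine a shorter fix with acetone and proteinase K.

1. Fix in 4% PFA for about 2 hours at room temperature, then wash in PBS with 0.5% Triton X-100.
2. If pigment obscures the view, bleach in 3% hydrogen peroxide with 0.5% KOH until pale, leaving the tubes open, and wash well.
3. Rinse in water, treat with prechilled acetone for 10 to 20 minutes at -20°C, then return through water to buffer.
4. Digest with 10 µg/mL proteinase K at room temperature. Compare 20, 40 and 60 minutes, because batches vary, then postfix for 20 minutes and wash.
5. Block for 2 hours in PBS with 5% goat serum, 1% BSA, 1% DMSO and 0.5 to 1% Triton.
6. Incubate in primary at about 1:500 for three days at 4°C with rocking, then secondary at 1:500 for two days. Wash for most of a day after each.
7. Step into 80% glycerol and mount with your region nearest the coverslip. Increase laser power with depth, letting the skin axons saturate if necessary.

Try about five larvae per condition alongside your current protocol, and choose the gentlest digestion that reveals the spinal tracts and motor nerves. Your existing fixed larvae are worth including, though they may need the longer digestion.

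If proteinase K damages the tissue, replace it with antigen retrieval in 150 mM Tris-HCl, pH 9, for 15 minutes at 70°C before the acetone. For fresh samples, another good option is 2% trichloroacetic acid fixation for 3 hours, or Dent's fixative (80% methanol, 20% DMSO) overnight. Both suit this antibody, but expect to lose native fluorescent protein signal.

For the brain, peeling off the overlying skin or dissecting it out after fixation often helps more than any chemical treatment.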